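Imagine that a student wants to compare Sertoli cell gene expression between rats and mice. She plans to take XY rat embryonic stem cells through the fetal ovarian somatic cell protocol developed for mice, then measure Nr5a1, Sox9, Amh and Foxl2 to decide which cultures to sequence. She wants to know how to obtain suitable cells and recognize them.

Question 1. Why shouldn't she expect the Y chromosome to do the work?

It fails to do so in mouse cells, which acquire a female-like, Foxl2-high state in this protocol. Fifty times more FGF9 barely matters.

Question 2. What should she try?

She should start from what works in mice. The ovarian protocol runs until day 4 after epiblast-like cells are aggregated, with 14 μM CHIR99021 on the first two days to switch on Nr5a1. On day 4, the WNT inhibitor IWR1 goes in at 20 μM, accompanied by 20 ng/mL BMP4 and 2 ng/mL FGF9. Rat cells may or may not respond alike, so she needs parallel vehicle cultures.

Question 3. Which result would justify sequencing?

On day 8, IWR1 should have increased the Nr5a1-high, Sox9-high population, with Amh up and Foxl2 down in Nr5a1-positive cells. Double positivity alone is insufficient, as it also marks a Pax8-positive lineage in mice. She should sequence if all three changes appear, and otherwise revisit Nr5a1 induction and the dose.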